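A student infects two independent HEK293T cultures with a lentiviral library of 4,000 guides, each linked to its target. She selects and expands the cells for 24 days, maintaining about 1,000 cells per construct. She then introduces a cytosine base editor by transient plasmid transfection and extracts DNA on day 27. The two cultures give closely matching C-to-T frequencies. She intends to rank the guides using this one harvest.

The editor entered these cells only three days before collection.

**1. When would a day 27 harvest be a concern?**

It would be a concern if dividing cells had expressed the editor constitutively throughout. Measured editing can then drop, and replicates separate, from around the third week, possibly because cells with little editor activity outgrow the others. Such screens call for a time course and for pooling reads from a stable period, provisionally days 10–17.

**2. Could her long expansion have had that effect?**

No. The cells contained no editor during those 24 days, so differences in editor activity could not influence which ones multiplied. Her editing period lasted three days, which is ordinary for transient delivery. Samples from days 10–17 would have predated the editor altogether.

**3. How should she produce the ranking?**

She should use the day 27 harvest as intended. For guides with at least 100 reads in both cultures, she calculates efficiency at each position as edited reads / (total reads × correctly paired fraction). That fraction comes from sequencing guides and targets together and accounts for lentiviral recombination. Since the replicates agree, she merges them and ranks the guides.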